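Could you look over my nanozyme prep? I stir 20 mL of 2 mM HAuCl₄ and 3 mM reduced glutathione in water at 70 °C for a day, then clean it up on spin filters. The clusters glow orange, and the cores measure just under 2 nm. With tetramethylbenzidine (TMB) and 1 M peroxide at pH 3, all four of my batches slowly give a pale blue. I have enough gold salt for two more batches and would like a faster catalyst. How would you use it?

Bring one mixture to about pH 10 before you heat it. Add 280 µL of 1 M NaOH after the glutathione, check the pH and adjust as needed. Your present mixture sits near pH 2, and growth in base should give roughly 30 times the activity. Normal size and a good glow cannot tell you what you are missing.

Leave the second batch unadjusted as your control. Heat and purify both as before, then compare blank-subtracted initial slopes at 652 nm at equal gold concentration. Keep that assay at pH 3, because activity drops toward neutrality.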